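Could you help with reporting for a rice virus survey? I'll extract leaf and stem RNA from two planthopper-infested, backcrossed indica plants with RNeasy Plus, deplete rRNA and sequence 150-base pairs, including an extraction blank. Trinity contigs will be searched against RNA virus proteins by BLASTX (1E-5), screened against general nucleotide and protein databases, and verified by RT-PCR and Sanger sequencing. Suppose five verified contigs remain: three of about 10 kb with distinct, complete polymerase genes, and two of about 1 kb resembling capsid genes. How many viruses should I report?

I start with what each contig can establish. An RNA virus normally carries one polymerase gene, so three distinct, complete polymerases on genome-sized contigs indicate three viruses. The two short capsid contigs could be separate segments or unassembled pieces of those genomes, or could belong to something else. RT-PCR and Sanger sequencing confirm that they exist, but not that they are independent.

Could they be transcripts of viral elements integrated in rice? RNeasy Plus removes most genomic DNA, but it would retain such transcripts, and RT-PCR would confirm them too. However, the nucleotide screen should expose most rice-derived sequences, and integrated RNA virus remnants are usually short or disrupted. Three 10 kb transcripts with intact polymerases would be very unlikely. The short contigs are more plausible candidates, but I am not counting those anyway.

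Next I consider what else enters the tube. Silica columns and reagents can contribute viral nucleic acid, though enough to assemble three long genomes should also appear in the blank. The tissue itself is a likelier source of passengers, because planthoppers leave saliva and honeydew and lay eggs inside sheaths and midribs. Grinding releases that RNA, and rRNA depletion retains it. Some of these viruses could therefore be insect viruses. That would leave the number detected unchanged, but it limits what I can say about their host.

Provided they are absent from the blank, I would report at least three putative RNA viruses, plus two unassigned capsid-like contigs. My wording would be: "Three distinct RNA viruses, defined by complete polymerase genes, were detected in planthopper-infested rice samples, together with two capsid-like sequences that could not be assigned to a genome." I would call them rice-associated until there is evidence that they replicate in the plant.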